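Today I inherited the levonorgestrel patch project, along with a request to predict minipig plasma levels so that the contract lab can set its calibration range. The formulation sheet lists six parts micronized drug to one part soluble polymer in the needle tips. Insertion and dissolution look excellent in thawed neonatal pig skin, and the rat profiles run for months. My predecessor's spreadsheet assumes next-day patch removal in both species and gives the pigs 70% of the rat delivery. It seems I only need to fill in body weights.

Six parts poorly soluble drug to one part polymer leaves very little material to draw in water. In a live minipig, those tips might need several days to come free. Neither thawed skin nor rats can tell me that, and next-day removal could leave essentially no depot. Body weight is a minor correction beside this.

So I'll request a minipig pilot with the actual patch and covering, removed after one, two or four days. I need micrographs and drug recovery from patches, coverings and swabs. If tips persist, I'll test longer wear and seek in vivo imaging, since they might also be inserting poorly.

Bleeds should cluster around removal, then run daily for a week and weekly after that. I'll accept the shortest tolerable period giving tip loss, a residue plateau and continued exposure. Deconvolution against intravenous data will supply absorption, which drug missing from the patch could greatly overstate.

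There is too little evidence to promise that two days will suffice. For now, calibration must accommodate delivery from a fraction of a percent to about 60%.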